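An incision assay is meant to reveal which kinds of DNA damage a repair enzyme can cut. In standard buffer, APE1 cuts ordinary baseless sites but barely touches those bearing a peptide. With less magnesium and slight acidity, it slowly cuts these too, for unknown reasons. A single test condition can thus make a different requirement look like an inability.

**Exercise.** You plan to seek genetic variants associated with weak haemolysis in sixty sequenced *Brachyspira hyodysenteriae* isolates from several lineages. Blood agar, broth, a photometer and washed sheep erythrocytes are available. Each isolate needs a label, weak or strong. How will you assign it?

**Solution.** Varied candidates need a common test, and any one condition may suit only some. The isolates correspond to the damaged sites, and culture density to the buffer. A strong isolate sampled too early would carry its variants into the weak group and dilute the associations.

In this species, weakness on agar and at OD600 0.25 can give way to full haemolysis at about 0.55, by an unknown mechanism. Test supernatants from independent cultures at both densities, each with matched strong and weak controls. Assign "weak" only when lysis is clearly below the strong reference at both, and flag those that catch up as strong but density dependent. Retest apparently weak isolates outside the main weak lineage first, but let only the phenotype change a label.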